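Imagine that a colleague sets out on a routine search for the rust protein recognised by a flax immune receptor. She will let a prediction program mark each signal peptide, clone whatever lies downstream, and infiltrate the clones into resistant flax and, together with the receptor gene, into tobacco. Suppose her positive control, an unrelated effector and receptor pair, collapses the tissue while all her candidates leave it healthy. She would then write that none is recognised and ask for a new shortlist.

Review: That conclusion would go beyond her evidence. The control shows that infiltration works and that the leaves can respond, but says nothing about whether her shortened proteins are functional. In these two plants, an authentic rust effector can be strongly necrotic when complete and almost or entirely silent as its predicted mature form.

The missing comparison is a full-length version of every candidate. These should run alongside her existing clones, which remain necessary because an effector can also require removal of its signal peptide to give a response in flax.

She should also pick out predictions that are unusually long against the typical 15–30 residues. Those candidates need a few staggered deletions, one placed at the boundary from another predictor. Each deletion needs an in-frame start codon and the original stop codon, and the whole series belongs in the same 35S vector.

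I recommend that she record the first round as inconclusive and keep her shortlist. She should rerun it with the added forms, scoring tobacco at 5 days and flax at 8–10 days.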